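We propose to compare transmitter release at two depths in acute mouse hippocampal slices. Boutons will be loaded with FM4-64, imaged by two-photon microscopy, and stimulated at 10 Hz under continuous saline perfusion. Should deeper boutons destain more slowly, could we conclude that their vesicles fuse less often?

The proposal equates fluorescence with a particular state of its carrier, although a durable label can appear where that state is absent. In roots, a reporter protein can move into neighbouring cells and make a gene seem active there. Here, dye left in already fused membrane would pass for unreleased vesicles. I suspect that clearance worsens with depth, which could manufacture the proposed difference.

FM4-64 reports fusion faithfully only when it escapes ahead of membrane retrieval, which perfusion does not ensure. Findings vary between laboratories, and slices need their own test. Please keep a β-cyclodextrin scavenger (Captisol or Advasep-7, initially about 1 mM) flowing during every train. At each depth, confirm that the rapidly dissociating FM2-10, also with scavenger, destains no faster. Otherwise, improve clearance before drawing conclusions.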